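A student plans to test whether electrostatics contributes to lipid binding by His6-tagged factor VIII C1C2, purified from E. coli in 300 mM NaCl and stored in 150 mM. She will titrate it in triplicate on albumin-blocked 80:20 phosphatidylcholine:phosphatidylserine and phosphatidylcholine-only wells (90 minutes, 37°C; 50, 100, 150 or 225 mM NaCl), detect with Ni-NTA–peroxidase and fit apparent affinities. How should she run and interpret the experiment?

I first ask what changes between wells besides charge screening. Could 225 mM NaCl make C1C2 oligomerize? It would have to sequester much of the protein to shift affinity severalfold. That seems unlikely for a dilute protein already purified in 300 mM, since the assay salt lies between its purification and storage conditions and is far below usual salting-out concentrations.

Would background cancel? Sticking to albumin or plastic can itself vary with salt, so I would subtract phosphatidylcholine-only wells at each matching salt and protein concentration. Detection could also vary with salt, but identical, brief washes and a common Ni-NTA–peroxidase buffer largely remove that difference. Some protein will dissociate during those steps, so the affinities remain apparent.

I would go ahead, varying salt only during the 90-minute binding step, accounting for salt from the protein stock, and keeping EDTA and imidazole out of detection. She should titrate to saturation, read within the linear range, and fit both midpoint and plateau. I expect the apparent Kd to rise with salt, which would support an electrostatic contribution alongside hydrophobic insertion. Curves that never plateau give only a lower bound on Kd, while unchanged curves would indicate little salt sensitivity over this range.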